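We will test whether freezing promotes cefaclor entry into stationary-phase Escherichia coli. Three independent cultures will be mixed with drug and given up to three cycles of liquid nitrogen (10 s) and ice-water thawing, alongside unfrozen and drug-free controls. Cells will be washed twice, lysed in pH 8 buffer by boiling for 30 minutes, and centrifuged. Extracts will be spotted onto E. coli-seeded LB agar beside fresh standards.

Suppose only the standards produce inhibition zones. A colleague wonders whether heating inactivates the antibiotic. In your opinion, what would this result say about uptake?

Blank extracts beside working standards would seem to show that little cefaclor entered the cells, with or without freezing. That reading requires the drug to survive extraction, and here the colleague's concern is decisive.

Cefaclor is an unusually labile cephalosporin, losing activity over hours at neutral to mildly alkaline pH even at 37°C. Boiling for 30 minutes at pH 8 should destroy essentially all of it. The fresh standards escaped that treatment, so they show only that the indicator lawn is susceptible. Cells that took up plenty of drug and cells that took up none would give the same blank spots.

The authors should extract cold under mildly acidic conditions and measure cefaclor promptly, preferably by LC–MS. Drug-free pellets spiked before extraction would establish recovery and the detection limit, while a standard boiled in the original buffer would confirm the loss.

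As designed, the result says nothing about uptake, because the extraction would erase the activity being measured.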